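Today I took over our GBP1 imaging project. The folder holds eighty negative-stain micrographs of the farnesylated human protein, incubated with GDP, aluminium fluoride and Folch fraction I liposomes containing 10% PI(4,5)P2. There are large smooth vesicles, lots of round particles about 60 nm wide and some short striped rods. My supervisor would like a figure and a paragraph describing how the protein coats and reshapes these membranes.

I could easily label these as coated buds and tubules, but they may contain no membrane. Free GBP1 polymers look like 59 nm discs with a hub and ring from above, and like stacks with 8 nm layers from the side. A real coat would give those smooth vesicles a fringe about 28 nm deep, allowing for stain.

The recipe points the same way. Folch favours self-assembly over farnesyl insertion, even when PI(4,5)P2 or phosphatidylserine makes it more negative. For binding, I should use brain polar lipid extract or Folch plus 25% cholesterol. The evidence for that is limited and other groups' findings vary, so I need my own controls.

I will repeat the reaction with the original mixture, both alternatives and no liposomes. If the same particles appear without lipid, they are no evidence of reshaping. Since polymers also pellet, I will assess binding by FRET from C-terminally placed Alexa Fluor 488 to 0.5% rhodamine-PE. The caption can say "coat" only where fringed vesicles accompany a rise upon activation.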